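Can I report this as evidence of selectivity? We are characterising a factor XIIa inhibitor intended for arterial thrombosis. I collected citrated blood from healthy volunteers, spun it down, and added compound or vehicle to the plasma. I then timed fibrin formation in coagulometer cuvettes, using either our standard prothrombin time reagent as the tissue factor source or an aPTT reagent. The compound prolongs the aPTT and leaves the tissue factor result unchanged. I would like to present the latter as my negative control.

Best answer: Yes, that is the right reading.

Tissue factor (TF) can be a misleading negative control when it is immobilised on collagen and whole blood flows over it for a few minutes at arterial shear. Fibrin there can remain partly dependent on factor XIIa, and an inhibitor may remove more of it than on collagen alone, which barely clots. In that experiment you would make collagen plus TF a primary test surface. Laboratories disagree about the effect, so you would first check your chamber with corn trypsin inhibitor.

Your measurement, however, is a prothrombin time in a cuvette. The reagent supplies a large excess of TF, and plasma clots within seconds without needing factor XII. Even severely factor XII-deficient plasma has a normal prothrombin time.

Go ahead as planned. For each donor and concentration, divide the treated clotting time by the vehicle time, and plot the ratios for both assays. A prolonged aPTT with an unchanged prothrombin time supports selectivity for the intrinsic pathway. As usual, you need purified enzyme assays to distinguish factor XIIa from targets such as factor XIa.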